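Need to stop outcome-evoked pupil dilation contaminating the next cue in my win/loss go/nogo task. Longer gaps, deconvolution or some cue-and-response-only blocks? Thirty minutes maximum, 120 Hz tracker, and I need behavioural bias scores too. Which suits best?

I'd use moderately longer, jittered gaps plus deconvolution, keeping feedback on every trial. Cue-and-response-only blocks remove the outcome response, but withholding feedback interrupts learning and can inflate the bias score, mainly by reducing presses to loss cues. If you do include such blocks, score them separately.

Try a 1.5 s cue with the response made during it, a 1.5 to 2.5 s delay, a 1 s outcome and 3 to 5 s of fixation. That averages 8.5 s, so 160 trials (40 per condition) take about 23 minutes, leaving time for practice, calibration and a break. Match luminance across cues, outcomes and fixation.

Your 120 Hz is ample. Interpolate blinks with about 150 ms of padding, low-pass at 4 Hz and downsample to 20 Hz. Fit the continuous trace with finite impulse response regressors spanning about 5 s for each cue type, the press and each outcome type. The press needs its own regressor because movement dilates the pupil. Avoid relying on simple precue baseline subtraction, which carries the previous outcome's decay into your cue estimate.

Pilot three or four people and check whether the previous outcome still predicts the residual signal just before the next cue. If it does, add a second to the gap and drop to 140 trials. Gaps of 6 to 8 s are better if you need simple single-trial measures, at the cost of noisier bias scores.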